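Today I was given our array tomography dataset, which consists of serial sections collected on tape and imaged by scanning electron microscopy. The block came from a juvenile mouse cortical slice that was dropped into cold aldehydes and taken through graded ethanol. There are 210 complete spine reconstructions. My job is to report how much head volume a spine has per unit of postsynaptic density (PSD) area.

I cannot count on processing effects cancelling in this ratio. With this preparation, heads can lose almost half their volume while PSDs keep their size, whichever microscope I use. Each needs its own factor. Provisionally, I will multiply head diameters by 1.22, hence volumes by 1.81, and divide by the untouched PSD areas.

Not every lab sees this shrinkage, so I will request matched fixed and high-pressure-frozen slices from the same mice, then check head areas and PSD lengths separately. Meanwhile, I will report both raw and adjusted ratios.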